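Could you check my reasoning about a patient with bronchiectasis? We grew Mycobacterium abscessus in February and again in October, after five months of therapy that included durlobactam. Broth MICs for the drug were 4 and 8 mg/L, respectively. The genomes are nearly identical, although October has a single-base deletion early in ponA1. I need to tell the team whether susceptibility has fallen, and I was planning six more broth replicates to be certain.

Spend that effort on agar dilution, and suspect resistance meanwhile. The deletion should shift the reading frame and abolish PonA1. In laboratory strains, that loss can take the agar MIC from around 8 to beyond 128 mg/L while leaving broth values much like yours. Six more replicates would only measure the small broth shift more precisely.

Set up February, October and the type strain together on 7H10 agar in 48-well plates. Cover 1 to at least 128 mg/L in twofold steps, and include drug-free wells. Each well receives 15 µL of culture at OD600 0.05. Settle how you will score faint growth, incubate for five days at 37 °C, and take the lowest concentration without visible growth as the MIC.

If October is at least four times February, and an independent repeat agrees, report reduced susceptibility.

Today, tell the team that broth cannot rule out resistance and that PonA1 loss produces high-level resistance on agar in laboratory strains. Explain that its effect on combination therapy and outcome is still unknown.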